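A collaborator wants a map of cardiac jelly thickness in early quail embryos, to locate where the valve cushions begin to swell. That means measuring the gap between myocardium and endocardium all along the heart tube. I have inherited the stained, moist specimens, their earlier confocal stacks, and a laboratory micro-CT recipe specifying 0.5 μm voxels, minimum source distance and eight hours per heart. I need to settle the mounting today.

Eight hours at minimum distance invites radiant heating, which can displace the very endocardium I'm measuring from. Realignment cannot repair that deformation. I'll set each embryo in cocoa butter inside a straw, then surround it with a few snug layers of reflective Mylar, secured out of view and clear throughout rotation. The crystalline butter images evenly, so thresholding comes first. Since the shielding benefit remains unquantified, I'll try a spare covered, then uncovered. The confocal stacks will help reveal shrinkage before I report any thicknesses.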